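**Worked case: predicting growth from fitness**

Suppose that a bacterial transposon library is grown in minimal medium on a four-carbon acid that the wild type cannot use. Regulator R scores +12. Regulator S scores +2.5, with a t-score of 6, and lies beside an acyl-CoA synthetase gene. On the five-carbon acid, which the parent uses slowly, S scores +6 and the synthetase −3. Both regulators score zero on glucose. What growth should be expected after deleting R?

Begin with the reference point. Fitness is approximately a log2 change in abundance relative to the typical mutant, which here does not grow. Any such measure can be enormous for a slow grower. It also describes disruptions only one at a time.

The score for R means about 4,000-fold enrichment, but supplies no doubling time. The deletion might grow well, or might scarcely grow. Reading +12 as a promise overvalues R, and reading +2.5 as negligible discards S. The opposite scores of S and its neighbour suggest that S represses substrate activation, which could remain limiting when R is gone. This mechanism is only an inference, and the precedent for such cooperation is a single pair.

The practical answer is that deleting R may be insufficient, and deleting S may be necessary even if ΔS fails to grow. S qualifies through its fitness above 1, its t-score above 4, its strength on a related substrate and its neighbouring gene. Construct in-frame ΔR, ΔS and ΔRΔS simultaneously. Measure lag, rate and final density in replicate beside the wild type. Include both acids, since the top deletion alone can worsen growth on a neighbouring substrate, and retain the double only if it outperforms the singles.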